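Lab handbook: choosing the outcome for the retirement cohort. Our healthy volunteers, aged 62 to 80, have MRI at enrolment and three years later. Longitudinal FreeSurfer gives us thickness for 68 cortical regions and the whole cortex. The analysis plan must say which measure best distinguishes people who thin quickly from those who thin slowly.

1. Start by expecting mean thickness to be about as reliable as the median region, or slightly better. Averaging removes true differences in thinning and measurement error in similar proportions.
2. Estimate each measure's slope variance, S, from comparable adults with at least four scans over more than four years, because short follow-ups mostly reflect noise.
3. Estimate error variance, E, from separate-day rescans, because same-session scans share errors.
4. Rank by S/E, then repeat with other source cohorts, because exact rankings transfer poorly.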